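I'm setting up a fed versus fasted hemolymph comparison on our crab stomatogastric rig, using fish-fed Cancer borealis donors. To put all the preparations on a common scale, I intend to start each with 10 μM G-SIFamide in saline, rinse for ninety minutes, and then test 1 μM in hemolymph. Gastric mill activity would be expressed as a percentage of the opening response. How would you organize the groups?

Your opening 10 μM dose is what needs changing. At that concentration in saline, G-SIFamide desensitizes gastric mill activation for hours, just as 1 μM in hemolymph does. Both groups would sit near the floor, and normalizing could not recover their difference. You would probably miss the problem, since the peptide would still speed up the pyloric rhythm.

Allocate ganglia at random to three groups: the 10 μM benchmark, hemolymph drawn an hour after feeding, and hemolymph from crabs fasted at least a day. No ganglion should receive a second of these treatments.

For an opening control, use 1 μM in saline. It leaves later responses apparently intact, although it triggers the rhythm too rarely to serve as a denominator or recovery test. Rinse for 60–90 minutes, give hemolymph alone for 15, and follow immediately with 15 minutes of peptide in that hemolymph.

Count inferior cardiac neuron bursts lasting one second or longer, and find the fraction of segments in which they recur with pyloric pauses and coordinated gastric activity. Demanding strict lateral gastric/dorsal gastric alternation would reject real rhythms. Compare these unnormalized values between groups, counting each ganglion once.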